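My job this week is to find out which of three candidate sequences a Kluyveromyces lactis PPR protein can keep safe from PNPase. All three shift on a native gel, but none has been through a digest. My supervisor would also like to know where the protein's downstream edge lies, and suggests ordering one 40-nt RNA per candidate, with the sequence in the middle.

These two questions need different substrates. A centred site leaves a tail from which PNPase might plough through the bound protein, making me discard a good candidate. I'll first stop each RNA at most one nucleotide past its site and compare full-length signal with a protein-only lane, including BSA and nonbinding RNA controls. For the edge, I'll try Dis3 with about 9 nt upstream and 12 nt downstream. Evidence for such read-through is thin and labs differ, so I'll give those tailed RNAs to PNPase too.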